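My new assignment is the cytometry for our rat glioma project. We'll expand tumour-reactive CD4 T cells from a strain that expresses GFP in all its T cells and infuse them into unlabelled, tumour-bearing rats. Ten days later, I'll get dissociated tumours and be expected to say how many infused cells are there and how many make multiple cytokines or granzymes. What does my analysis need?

Above all, I'll define donors as live GFP-positive cells before considering CD4. Rats given no cells will set the boundary, and I won't enrich for CD4 at harvest.

In mouse melanoma lung metastases, many transferred SMARTA cells are CD4-negative after a week. Dropping them makes the response look smaller, more polyfunctional and poorer in granzymes than it is. That isn't established in rats or gliomas, so I'll inspect CD4 on my own unstimulated donors.

If practically all are positive, CD4 gating is acceptable. If not, I'll present everything for both subsets and their total.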